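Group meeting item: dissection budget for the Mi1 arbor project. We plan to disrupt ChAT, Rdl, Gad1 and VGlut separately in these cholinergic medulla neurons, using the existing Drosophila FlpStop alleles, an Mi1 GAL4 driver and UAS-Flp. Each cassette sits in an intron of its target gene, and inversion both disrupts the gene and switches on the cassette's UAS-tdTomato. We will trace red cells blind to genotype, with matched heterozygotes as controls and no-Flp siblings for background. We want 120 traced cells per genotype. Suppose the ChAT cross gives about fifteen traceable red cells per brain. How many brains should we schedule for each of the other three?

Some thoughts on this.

The simple calculation is 120 divided by fifteen, or eight brains per genotype. That carries over only if the ChAT cassette predicts how often the other cassettes invert and how brightly they report it. The driver and Flp source are shared, so differences in recombinase supply should be small. Leaky red expression would show up in the no-Flp siblings, and loss of mutant cells would show up against the heterozygotes.

The remaining difference is where each cassette sits. A red cell requires Flp to reach its target sites and GAL4 to activate a reporter embedded in that gene. Mi1 is cholinergic and receives GABAergic input, so ChAT and Rdl should both be active, accessible loci. Gad1 and VGlut specify other transmitter identities and should be largely silent. Repressive chromatin there could reduce inversion, or keep tdTomato dark after inversion has occurred. Having its own UAS promoter does not guarantee that the reporter escapes its surroundings.

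Neither control would correct this, since heterozygotes carry the cassette at the same locus and no-Flp siblings should be dark anyway. The few red cells recovered might also be atypical Mi1 cells or other neurons touched by the driver. This is a substantial risk, although its size cannot be inferred from ChAT, and if labeling is nearly absent, extra dissections will not rescue it.

Schedule about ten brains for Rdl, which allows for losses, with reasonable confidence. For Gad1 and VGlut, expect fewer red cells, possibly almost none, and commit only to a pilot of about five brains each, with an independent GFP marker confirming that Mi1 cells are present and the driver is active. Then budget 120 divided by each measured yield. If that yield is near zero, those two arms need a different labeling and disruption method.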